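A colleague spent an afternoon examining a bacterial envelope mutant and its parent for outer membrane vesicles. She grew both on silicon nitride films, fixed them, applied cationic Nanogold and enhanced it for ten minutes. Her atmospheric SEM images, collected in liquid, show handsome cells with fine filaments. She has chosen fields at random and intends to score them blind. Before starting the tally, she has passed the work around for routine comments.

**Review:** The sampling is sound, but these images cannot support a vesicle count. Enhanced gold can display cells and filaments beautifully while vesicles stay faint, most likely because each carries so little metal. Blind scoring cannot recover invisible objects, and a real effect of the mutation could be missed.

The essential change is to follow the gold with a heavy-metal membrane counterstain. Osmium enters the lipid, thiocarbohydrazide bridges it to further osmium, and uranium and lead add density. She should set aside two days and prepare new dishes in a fume hood, at room temperature unless specified.

The beginning is familiar. She should fix for 30 minutes with 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate (pH 7.4), rinse, label with 6 µM positively charged 1.4 nm Nanogold for 20 minutes, and enhance for 10. Labeling, enhancement and each later stain should be followed by distilled water washes, initially three of three minutes each.

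Next comes a wash in 0.15 M cacodylate with 2 mM calcium chloride (pH 7.4). The dishes then receive 2% osmium tetroxide and 1.5% potassium ferricyanide in this buffer for 20 minutes, filtered 1% thiocarbohydrazide for another 20, and 2% aqueous osmium tetroxide for 30. They spend the night in 2% aqueous uranyl acetate at 4 °C before 2 minutes in 0.4% lead citrate. She should cover them with about 10 mg/mL glucose to scavenge radicals and image at 30 kV, going no higher than about 20,000×.

Her controls should include a known overproducer with and without counterstain, stained medium alone to reveal precipitates, and negative-stain TEM to verify budding. These matter because the evidence is qualitative and limited to one species, with the missed fraction unknown. No staining step has been shown to be dispensable.

Results belong in two units, vesicles per cell and per 100 µm². They describe material held within roughly 2–3 µm of the film, so any claim about total release also requires measuring the supernatant.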